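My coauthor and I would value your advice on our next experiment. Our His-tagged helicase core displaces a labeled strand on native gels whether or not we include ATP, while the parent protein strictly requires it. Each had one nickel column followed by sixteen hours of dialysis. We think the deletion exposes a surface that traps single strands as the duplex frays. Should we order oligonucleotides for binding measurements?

Hold that order until you have tested for co-purified nucleotide. Sixteen hours may clear the parent protein yet leave the core loaded. Nobody knows how common this is, but checking is cheap.

Blank with dialysis buffer and take each protein's A260/A280. Expect around 0.6 if clean, while about 1 suggests nucleotide or nucleic acid. Give the core fresh changes of buffer until its reading stabilizes near 0.6. Repeat your gel with equal amounts from before and after, both including and omitting ATP. Displacement that vanishes and returns with ATP points to retained fuel. Displacement that survives warrants your binding study and a nuclease check.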